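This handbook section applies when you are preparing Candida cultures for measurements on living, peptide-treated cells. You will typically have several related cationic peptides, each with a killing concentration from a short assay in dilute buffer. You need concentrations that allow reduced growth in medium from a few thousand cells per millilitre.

Set each peptide's dose separately, and be prepared to go below its buffer killing concentration. A routine tenfold increase can abolish growth.

1. Check killing in phosphate-buffered saline. Hydrophobicity and aromatic residues hint at salt tolerance, but buffer potency cannot predict it.
2. Determine IC90, the concentration reducing XTT signal by 90%, using twofold dilutions from 0.4 to 100 μM. Match the final medium, density and duration, because sparse cells and long exposure can offset a modest salt penalty.
3. Use 25 to 50% of IC90 initially, adjusting to leave sufficient biomass.
4. Without a pilot, use 25 to 50% of the buffer concentration for tolerant peptides, whose IC90 may equal that concentration. Use 8 to 15 times the buffer concentration for sensitive ones, whose IC90 may be around thirty times higher.
5. Include a dilution plate, since these ranges have little validation. Require substantial growth below control levels and mostly intact membranes before committing samples.
6. Titrate again for dense cultures, biofilms or plasma, because each can sharply reduce activity.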